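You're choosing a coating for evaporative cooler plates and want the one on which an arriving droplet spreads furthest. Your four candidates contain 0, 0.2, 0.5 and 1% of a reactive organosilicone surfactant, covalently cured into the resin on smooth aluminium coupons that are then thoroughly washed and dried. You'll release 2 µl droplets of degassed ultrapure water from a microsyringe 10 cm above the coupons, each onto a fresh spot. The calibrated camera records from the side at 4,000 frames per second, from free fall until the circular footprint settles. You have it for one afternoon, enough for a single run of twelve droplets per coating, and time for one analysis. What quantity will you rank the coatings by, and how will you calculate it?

A 2 µl droplet leaves the needle with a diameter of about 1.56 mm. Some water may stay on the tip, so sizes will vary slightly, but the free-fall frames give each droplet's actual diameter. After falling 10 cm it arrives at about 1.4 metres per second, and evaporation during that time is negligible.

At impact the Weber number is roughly forty. On a smooth coupon that should give spreading without splashing, so the water stays in one body. Inertia will drive much of the early spread, which may make the differences between coatings small.

Once the water touches the resin, free surfactant could dissolve into it and lower its surface tension. Here, though, the surfactant is covalently cured in and the coupons are thoroughly washed, so I have little reason to expect meaningful leaching. Fresh spots prevent carryover, and cured resin on aluminium offers nowhere for water to soak away.

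The first spreading peak should come after two or three milliseconds, or about ten frames. Diameter changes slowly near that peak, so the frame rate is adequate. The footprint is circular, so one side view gives its diameter. Afterwards the edge may retract, stay pinned or creep outward. The settled size would miss the furthest reach of a retracting droplet, whereas the largest value over the whole recording covers all three cases.

I will rank the coatings by mean maximum spreading factor, highest first. For each droplet, I will divide the largest contact diameter at the coupon surface by its diameter before impact, taken as the cube root of its width squared times its height. I will average the twelve ratios per coating and report 95% confidence intervals, treating differences within the uncertainty as ties. My one precaution is to rotate through the coatings during the run, so that afternoon drift favours none of them. I am confident that this measures how far an arriving droplet spreads, though less sure that it will separate neighbouring concentrations.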